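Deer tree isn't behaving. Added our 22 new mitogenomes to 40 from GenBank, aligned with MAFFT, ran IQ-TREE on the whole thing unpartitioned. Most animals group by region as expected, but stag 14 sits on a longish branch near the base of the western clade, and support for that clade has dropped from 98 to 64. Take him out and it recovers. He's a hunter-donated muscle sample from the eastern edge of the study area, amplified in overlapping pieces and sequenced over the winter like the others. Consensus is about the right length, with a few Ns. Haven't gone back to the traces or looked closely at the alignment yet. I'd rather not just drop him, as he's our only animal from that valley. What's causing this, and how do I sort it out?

My best bet is that stag 14's consensus is a mosaic, with amplicons coming from more than one source. Conflicting signal would pull him towards the base and make him jump between bootstrap trees, eroding support.

The quickest test is to plot his differences from a few western and eastern animals along the alignment, with the amplicon boundaries marked. Then BLAST any odd stretch, build a tree from it alone and open its traces. These are the possibilities, likeliest first:

- One fragment is a nuclear copy (numt), which deer are known to carry. Look for a divergent block with double peaks, disagreeing overlaps, or stops and frameshifts under the vertebrate mitochondrial code, though recent numts can translate normally. Reamplify with different primers or from a long-range product.
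- Part came from another animal, through a tube swap, misnamed file or contamination. The odd fragment will closely match another deer, probably an eastern one. It's usually the intruder, but could be the only piece that's really his. Check the filenames, then repeat both it and a fragment carrying western variants from a fresh extraction, cut from inside the muscle because hunters' knives carry DNA between carcasses. If only the odd fragment changes, replace it whole. If the western one changes, resequence his entire mitogenome. Check the matching deer for a reciprocal swap.
- There is a base-calling or assembly error. Unique changes will cluster at read ends, around the Ns or in the control region. Trim, confirm that his sequence starts at the same point as the others and has no reversed piece, then realign and resequence anything weak.
- He carries a real divergent lineage, which is plausible for an unsampled valley. His differences will be spread throughout, on clean traces, mostly as transitions at third codon positions and in the control region.

If you find a suspect fragment, replace it with Ns and rerun. If his branch shortens and support recovers, you have located the conflict. You can keep him with it masked should resequencing fail, but if it looks like a swap, first confirm that the remainder is his.

If everything checks out, confirm cytochrome b and the control region from a new extract, partition by codon position, RNAs and control region, and report support with and without him.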